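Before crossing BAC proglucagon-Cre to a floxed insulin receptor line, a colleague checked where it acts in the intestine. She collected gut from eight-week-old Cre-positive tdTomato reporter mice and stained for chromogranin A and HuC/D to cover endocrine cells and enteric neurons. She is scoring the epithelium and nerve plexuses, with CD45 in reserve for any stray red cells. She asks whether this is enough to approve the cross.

All three stains would leave an important population unidentified. This driver labels hormone-negative mesenchymal cells in villus cores after birth, and they can apparently cause knockout phenotypes themselves.

She should restain for GLP-1, vimentin and α-smooth muscle actin, giving the lamina propria its own full count. The spindle-shaped cells cluster, so she needs many villi, including proximal duodenum. Specificity is red GLP-1 cells divided by all red cells, including stroma. If labelled stroma expresses the receptor, she should test recombination there and confirm phenotypes with an epithelium-restricted driver.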